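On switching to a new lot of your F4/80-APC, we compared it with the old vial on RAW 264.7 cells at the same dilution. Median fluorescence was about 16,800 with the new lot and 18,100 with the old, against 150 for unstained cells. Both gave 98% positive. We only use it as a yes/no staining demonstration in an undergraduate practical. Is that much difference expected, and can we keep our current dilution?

Yes, that difference is expected, and you can keep your current dilution. The new lot is only about 7% dimmer, which is well within ordinary variation between lots. Small differences in the amount of APC attached to the antibody can account for it, as can pipetting or cell number between tubes.

Your stained cells are still about 112 times brighter than unstained cells, compared with about 121 times before, and both lots give 98% positive. On a log axis, the students would struggle to tell the two peaks apart. There's no need to titrate again or repeat the comparison.

For the practical itself, a few things matter more than the lot:

- Store the antibody at 2 to 8 °C in the dark, and don't freeze it, because freezing can damage APC. Make the working dilution on the day and hand out aliquots to protect the stock.
- Use healthy, reasonably low-passage RAW 264.7 cells, harvested before they overgrow, since F4/80 expression varies with culture condition.
- Keep the cell number, staining volume, incubation time and cytometer settings as they were in your comparison, so the class results look like yours.

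Note both lot numbers and medians in the practical's records, and save the comparison files. They'll give you a reference for the next lot, as well as backup data for any group that loses its pellet during the washes.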